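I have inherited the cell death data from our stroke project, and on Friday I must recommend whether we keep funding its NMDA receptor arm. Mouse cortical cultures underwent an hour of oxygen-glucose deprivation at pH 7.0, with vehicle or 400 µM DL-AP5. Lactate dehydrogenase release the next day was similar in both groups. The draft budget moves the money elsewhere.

A quick verdict would mistake failed protection for proof that NMDA receptors are uninvolved. Near pH 7.0, the racemate's L-isomer potentiates the acid-sensing channel ASIC1a, which could offset protection, although that cancellation is unproven. Changing isomer may not suffice, because even blockers lacking this action can raise extracellular glutamate during deprivation, and glutamate also potentiates ASIC1a. I will compare vehicle with 50 µM D-AP5 in wild-type and ASIC1a knockout cultures, match pH within 0.02 units and measure medium glutamate. Protection only in knockouts would suggest a masked NMDA contribution. The budget decision should wait.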